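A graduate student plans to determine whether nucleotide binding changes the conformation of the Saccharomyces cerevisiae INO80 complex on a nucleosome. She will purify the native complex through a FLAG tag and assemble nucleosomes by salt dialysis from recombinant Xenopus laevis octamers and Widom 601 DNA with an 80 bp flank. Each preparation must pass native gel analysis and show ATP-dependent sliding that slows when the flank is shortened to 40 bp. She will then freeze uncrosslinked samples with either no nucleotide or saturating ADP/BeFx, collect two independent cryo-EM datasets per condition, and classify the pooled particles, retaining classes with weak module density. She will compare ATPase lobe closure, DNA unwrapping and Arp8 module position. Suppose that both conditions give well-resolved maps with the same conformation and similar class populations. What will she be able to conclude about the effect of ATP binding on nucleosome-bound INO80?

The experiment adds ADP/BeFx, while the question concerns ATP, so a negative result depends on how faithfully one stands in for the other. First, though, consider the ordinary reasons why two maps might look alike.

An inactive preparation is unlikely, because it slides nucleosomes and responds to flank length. How much of its time must the enzyme spend activated to pass that test, though? Possibly very little. A sliding assay accumulates product from rare events, whereas a map shows the states that many particles occupy at one instant. Anything that made activation unfavourable could preserve regulated sliding and still erase the difference between her maps.

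That makes the source of the histones important. She is studying budding yeast INO80 on Xenopus octamers, although yeast histones are among the more divergent and the remodeler contacts them directly. Nothing in her plan compares this substrate with the one the enzyme evolved to move. There is a real risk that the mismatch suppresses the very transition she wants to see, and even a perfect ATP mimic would not remove that risk.

She should therefore build the nucleosomes from yeast histones, keeping the same DNA, and freeze those with and without ADP/BeFx. If she has only the frog result, she can report no detectable change with this analogue on Xenopus nucleosomes, but cannot conclude that ATP binding leaves INO80 unchanged on its own substrate.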